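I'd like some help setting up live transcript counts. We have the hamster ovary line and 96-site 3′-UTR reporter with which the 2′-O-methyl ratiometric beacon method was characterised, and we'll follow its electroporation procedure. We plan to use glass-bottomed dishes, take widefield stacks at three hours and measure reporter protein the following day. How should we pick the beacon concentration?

Putting a binding probe into working cells always raises the possibility that you will measure its influence along with the biology. For that to matter, the cells have to respond to it. Human fibrosarcoma cells do: at 1.6 µM and above, these beacons increase the reporter's mRNA and protein, probably by slowing RNA decay.

The response depends on the line, however, and your hamster line, with this reporter and delivery method, shows no increase across the usual loading range. I wouldn't extend that to other hamster cells, but it covers yours.

So choose on detection, in the ordinary way. Try a few concentrations from 0.1 µM upwards, fix at five hours, and match beacon spots to coding-region FISH. Expect to recover about 55-70% of FISH spots in these thick cells. Take a concentration where recovery has levelled off, and go ahead with your three-hour counts.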